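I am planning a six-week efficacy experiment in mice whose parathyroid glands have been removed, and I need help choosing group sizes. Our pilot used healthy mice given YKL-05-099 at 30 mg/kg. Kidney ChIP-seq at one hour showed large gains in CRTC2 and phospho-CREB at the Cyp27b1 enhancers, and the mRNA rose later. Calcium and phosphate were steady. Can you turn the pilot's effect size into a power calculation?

That effect size may be too generous. YKL-05-099 can raise parathyroid hormone (PTH) in intact mice, with a phospho-CREB response as large as a PTH injection gives. Your operated animals would lose any such contribution. Find out how much is direct first, giving priority to the first two steps.

1. In intact mice, measure PTH and the Cyp27b1 suppressor FGF23 from 30 minutes to 24 hours after dosing, including one hour, three hours, and every harvest. Steady calcium and phosphate do not exclude a PTH surge. Evidence for that surge is mixed across labs, so establish it in yours. Rising FGF23 may blunt later expression.

2. Compare matched vehicles, injected PTH, YKL-05-099, and a structurally unrelated SIK inhibitor. SK-124 is a good candidate because it can recruit CRTC2 without raising PTH, but verify that in serum.

3. Run a time course for each treatment. For kidney chromatin, start near 30 minutes for PTH and one hour for the inhibitors. A one-hour PTH control can look negative. Collect inhibitor mRNA at three to six hours.

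4. Immunoprecipitate CRTC2 to report SIK inhibition and phospho-CREB to report upstream signaling. At each enhancer, calculate fold change as treated normalized read density divided by vehicle normalized read density. Inspect raw counts, because small baselines inflate ratios.

5. Count effects shared by both inhibitors as probably on-target. Count those confined to PTH and the PTH-raising drug as probably indirect, provided the other inhibitor demonstrably engaged its target.

6. Block PTH or its receptor. Direct effects should persist and indirect ones should disappear. Without this test, potency or off-target activity could still explain a difference between the compounds.

Then base your power calculation on the response that survives, ideally measured in a small pilot of operated mice using your intended dose and efficacy endpoint.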